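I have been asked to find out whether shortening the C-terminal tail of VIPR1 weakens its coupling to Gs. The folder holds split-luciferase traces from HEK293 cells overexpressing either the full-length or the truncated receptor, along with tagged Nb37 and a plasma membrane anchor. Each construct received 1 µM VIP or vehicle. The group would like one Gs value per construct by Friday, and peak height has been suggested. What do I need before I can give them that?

VIPR1 also activates Gq/11 at the plasma membrane, and Nb37 reports that activity too, especially early on. A smaller peak could therefore reflect a loss in either pathway, so I need a new run.

For each construct, I will give half the cells 1 µM YM-254890 to block Gq/11 and half 0.1% DMSO, for 30 minutes at 37°C. The inhibitor stays in during reading. I will divide each well by its baseline mean, then subtract vehicle from VIP within each pretreatment. The responses that survive inhibition are the Gs signals to compare.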